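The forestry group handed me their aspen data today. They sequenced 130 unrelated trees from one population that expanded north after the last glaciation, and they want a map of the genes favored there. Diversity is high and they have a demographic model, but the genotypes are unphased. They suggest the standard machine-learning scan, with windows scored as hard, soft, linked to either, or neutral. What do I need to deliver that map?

Aspen generations are long, so many favored alleles may not have fixed. A model shown only finished sweeps would mostly score an unfinished hard sweep as linked, rarely as soft, and centering the window would not save it. My map would lack those genes.

The priority is therefore four more classes, covering partial hard and partial soft sweeps and their flanks. Normally that wins back most partial hard sweeps and leaves the standard five nearly intact.

I'll simulate some 2,000 regions per class with the aspen model, data gaps and polarization errors. Each gets 11 subwindows, with selection in the sixth or, if linked, randomly elsewhere. I'll halt partial sweeps uniformly between 0.20 and 0.99 and launch soft ones from at most 0.20. After normalizing across subwindows, I'll feed grouped diversity, spectrum and genotype-based linkage rows to a convolutional network.

Without phasing I lose iHS and SAFE, so the usual gain isn't assured, and others' findings conflict anyway. I'll measure it on unphased held-out simulations, comparing five-class and nine-class calls by type and position.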